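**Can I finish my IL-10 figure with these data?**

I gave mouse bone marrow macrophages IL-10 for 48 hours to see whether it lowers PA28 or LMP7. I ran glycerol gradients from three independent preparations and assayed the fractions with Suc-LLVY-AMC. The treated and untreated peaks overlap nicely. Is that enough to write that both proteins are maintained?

**Best answer:** No, you need PA28β and LMP7 westerns on each lysate before writing that. Macrophages can lack PA28α/β and still give a nearly normal peak. When LMP7 is absent, β5 fills in, and published results conflict over whether cleavage goes down, stays put or goes up. That disagreement is unexplained, and the PA28 evidence is sparse, so your system could differ. Run both knockouts beside wild type with your own buffers to learn what your assay detects, and let the bands decide whether IL-10 depleted either protein.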